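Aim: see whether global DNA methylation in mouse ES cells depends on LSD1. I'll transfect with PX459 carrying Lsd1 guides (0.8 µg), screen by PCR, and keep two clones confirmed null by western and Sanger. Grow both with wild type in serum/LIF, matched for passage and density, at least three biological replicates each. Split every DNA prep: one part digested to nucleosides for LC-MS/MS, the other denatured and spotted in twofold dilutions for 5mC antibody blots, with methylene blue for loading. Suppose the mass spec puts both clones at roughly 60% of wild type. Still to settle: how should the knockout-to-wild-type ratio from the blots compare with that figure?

LC-MS/MS counts methylated deoxycytidine against total deoxycytidine, whereas the blot reports antibody binding to 5mC in denatured DNA. Binding rises with 5mC content, but also depends on site density and accessibility, and it saturates in heavy spots. Both methods therefore follow the same quantity, with the blot doing so less precisely.

Could off-target Cas9 cuts upset the comparison? Each prep is split, so any methylation change, whatever its cause, is present in both halves. Off-target damage bears only on attributing the loss to LSD1, and two independent clones falling equally already make a chance mutation an unlikely explanation.

The blots should therefore give a knockout-to-wild-type ratio of roughly 0.6 for both clones, in agreement with the mass spec. That is a little under one twofold dilution, so each knockout spot should look weaker than the matching wild-type spot and slightly stronger than the next one down. I'll quantify unsaturated spots, normalise to methylene blue, expect some scatter between replicates, and report the LC-MS/MS value as the size of the decrease.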